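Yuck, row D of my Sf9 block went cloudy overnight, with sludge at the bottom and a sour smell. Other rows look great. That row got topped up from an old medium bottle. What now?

Row D is almost certainly contaminated, and the old medium is the likely source. Overnight cloudiness with a sour smell suggests bacteria, with yeast the next possibility. Don't try to rescue those wells with antibiotics. Take the bottle out of use and check anything else it fed.

If the block is easy to replace, keep it sealed, autoclave it and start again. If the other rows matter, move them to a fresh block as your last cabinet job of the day. Leave row D covered by cutting the seal around it, since peeling the whole thing can spread droplets, and use a fresh tip for each well. Keep rows C and E on a separate plate if you can, then seal and autoclave the old block.

Quarantine the rescued cultures and inspect them daily for three days. At 400x, bacteria appear as tiny rods or dots between the cells, while yeast are larger, budding ovals. Wells that stay clean are fine for an expression readout, but don't return them to your maintenance cultures. If you're harvesting virus, clarify it, pass it through a 0.22 µm low-binding filter and test a little in fresh medium before using it.

To confirm the source, incubate 5 mL of the old medium at 27 °C for three to five days beside a tube of fresh medium. A refrigerated bottle can look clear despite being contaminated. If both stay clean, suspect the reservoir or tips used for the top-up. Discard the old bottle either way.

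Disinfect the cabinet, pipettes and shaker clamp, and check your parent flask before reseeding. If other rows turn cloudy, discard the batch and look for a wet seal, which lets contamination travel between wells. Thaw a new vial only if the parent is affected too.

For the next run, divide fresh medium into dated, single-use 50 mL aliquots so top-ups never come from a repeatedly opened bottle.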